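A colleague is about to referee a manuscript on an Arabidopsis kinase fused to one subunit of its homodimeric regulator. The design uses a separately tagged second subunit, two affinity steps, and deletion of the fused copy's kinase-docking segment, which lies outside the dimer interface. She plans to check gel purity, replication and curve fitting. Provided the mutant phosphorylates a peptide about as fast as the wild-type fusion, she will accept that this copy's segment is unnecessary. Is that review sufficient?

Her plan needs evidence that the mutant is still the intended complex during the kinase assay. Two affinity steps establish that only at capture.

In tethered MglA–MglB, the corresponding deletion causes partial breakup, giving free full-length dimers and assemblies of roughly double the intended mass. GDP release nevertheless looks close to normal, while other assays reveal a clear defect. If the plant complex also sheds dimers, and if those can lend the missing segment, peptide phosphorylation could look healthy too.

Her main request should be that every construct be kept in kinase buffer, at the assay's concentration and temperature, for the full reaction time, and then gel-filtered. Each peak needs a light-scattering mass or a subunit ratio from a gel. Neither a familiar elution volume nor a stable wild type vouches for the mutant. She should also ask for both single deletions, the double deletion, unfused controls and further assays against the wild-type fusion.

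She should accept dispensability only for a mutant shown to stay intact, and recommend revision if that evidence is missing.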